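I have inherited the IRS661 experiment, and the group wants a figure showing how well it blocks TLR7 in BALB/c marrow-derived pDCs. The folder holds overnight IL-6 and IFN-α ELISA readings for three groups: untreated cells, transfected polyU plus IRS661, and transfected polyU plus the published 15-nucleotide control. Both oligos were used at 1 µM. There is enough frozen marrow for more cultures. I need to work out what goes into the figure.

Each of these readings arises from everything the cells encountered overnight, including the polyU, the transfection reagent and the added oligo. The control group represents uninhibited polyU signaling only if its oligo contributes nothing.

I cannot assume that here. At 1 µM this 15-mer can elicit IL-6 and IFN-α from mouse pDCs without any agonist, and it can push the IL-6 response to polyU upward. IRS661 would then look better than it is. Checking IFN-α after polyU could miss this entirely. The folder has neither oligo-only wells nor polyU with vehicle, so I need new cultures.

First, I will order two IRS661 scrambles, preserving its 20-base length, composition and full phosphorothioate backbone. I will break up the 5′ inhibitory motif and reject designs containing CpG or strings of guanines. A cleaner batch of the old control probably would not help.

Next, I will give cells vehicle, IRS661 or a scramble, holding every oligo at 1 µM. Each treatment gets medium-only, reagent-only and complexed-polyU wells, and every supernatant gets both ELISAs. The case against the 15-mer rests on little evidence and has no known mechanism, so I will run it alongside to see for myself.

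Then I will judge the scrambles across independent cultures. For both cytokines, I need baseline values without polyU and a scramble-to-vehicle ratio close to one with polyU. The uncertainty must be far smaller than the blockade I am measuring. Stimulation means replacing the candidate, while suppression means titrating down with the antagonist matched. If I ever raise the dose, I will repeat these checks.

Last, I will remove the unstimulated vehicle baseline from each response and plot 1 − (IRS661 / vehicle) beside 1 − (IRS661 / scramble). If they diverge, the control is still shaping my answer and the figure is not ready.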